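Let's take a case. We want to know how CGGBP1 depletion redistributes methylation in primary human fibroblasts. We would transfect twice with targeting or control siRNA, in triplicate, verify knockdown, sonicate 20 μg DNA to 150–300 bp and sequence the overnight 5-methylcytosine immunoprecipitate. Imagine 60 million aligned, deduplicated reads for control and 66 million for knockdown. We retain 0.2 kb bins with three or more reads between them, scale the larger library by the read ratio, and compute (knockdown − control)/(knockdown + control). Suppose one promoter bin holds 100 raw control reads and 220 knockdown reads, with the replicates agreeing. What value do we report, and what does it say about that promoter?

Let's put the libraries on the same scale first. We multiply 220 by 60/66 to get 200, so our index is (200 − 100)/(200 + 100), or +0.33.

Could counting noise do that? A three-read bin would be unreliable, but we have 320 reads here, giving a rough counting error of 0.05 on the index, and the replicates agree.

Now we ask what scaling fails to cancel. Sequence-dependent capture and mappability are shared, as are the genome and transfection procedure. Total methylation may differ, however, and each library only measures shares of the precipitated DNA. For an unchanged promoter to double its share, recoverable methylated DNA elsewhere would need to fall by roughly half. That is a lot for a brief knockdown in slowly dividing fibroblasts, and our question concerns redistribution anyway.

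We report +0.33, meaning twice the normalised methylated-DNA signal at this promoter bin after CGGBP1 depletion. We read that as a gain in methylation relative to the rest of the genome. It does not give the percentage of methylated CpGs or establish that the gene is silenced.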